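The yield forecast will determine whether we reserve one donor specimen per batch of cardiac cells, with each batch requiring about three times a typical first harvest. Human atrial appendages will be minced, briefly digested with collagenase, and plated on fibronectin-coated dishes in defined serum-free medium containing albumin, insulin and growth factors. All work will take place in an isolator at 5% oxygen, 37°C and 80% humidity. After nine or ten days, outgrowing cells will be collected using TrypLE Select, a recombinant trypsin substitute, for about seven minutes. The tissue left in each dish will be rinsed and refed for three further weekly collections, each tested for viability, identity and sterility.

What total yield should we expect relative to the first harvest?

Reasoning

Four equal collections would give four times the first harvest, so reaching three requires the later ones to average two thirds of the first. That depends on the fragments staying attached and continuing to send cells across the dish, with only seven days for each round.

Collagenase loosens the matrix that holds the tissue together, but the exposure is brief, happens once and is already reflected in the first harvest. Oxygen at 5% could leave fragment cores hypoxic, although outgrowth comes mainly from their surfaces. Humidity of 80% allows evaporation, which concentrates the medium, but refeeding resets this and the first collection bears the same burden. None of these predicts a sharp fall after one round.

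TrypLE is different because it cleaves exposed proteins generally, including the fibronectin coating and the attachments anchoring each fragment. Seven minutes sufficient to release the cells will probably damage both. Rinsing removes the enzyme but does not restore the surface. In serum-containing culture, refeeding supplies vitronectin and fibronectin that adsorb to the plastic again. Here, the listed ingredients offer no replacement, and albumin tends to occupy bare plastic and discourage adhesion. The cells can secrete some matrix, but most of those doing so have just been harvested. Loosened fragments therefore risk floating or being rinsed away, while the remainder face a poorer surface with every collection. Viability, identity and sterility could all pass despite very low counts.

For illustration, if each round yielded 40% of the previous one, the total would be 1 + 0.4 + 0.16 + 0.06, or about 1.6. Even retaining 70% gives only 2.5.

The planning forecast is roughly one and a half times the first harvest, with a plausible range of one to two. A shortfall against three seems likely, though its size is uncertain. Reserve two to three specimens per batch, and reduce that only if a pilot transferring fragments to freshly coated dishes after each collection reaches the target.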